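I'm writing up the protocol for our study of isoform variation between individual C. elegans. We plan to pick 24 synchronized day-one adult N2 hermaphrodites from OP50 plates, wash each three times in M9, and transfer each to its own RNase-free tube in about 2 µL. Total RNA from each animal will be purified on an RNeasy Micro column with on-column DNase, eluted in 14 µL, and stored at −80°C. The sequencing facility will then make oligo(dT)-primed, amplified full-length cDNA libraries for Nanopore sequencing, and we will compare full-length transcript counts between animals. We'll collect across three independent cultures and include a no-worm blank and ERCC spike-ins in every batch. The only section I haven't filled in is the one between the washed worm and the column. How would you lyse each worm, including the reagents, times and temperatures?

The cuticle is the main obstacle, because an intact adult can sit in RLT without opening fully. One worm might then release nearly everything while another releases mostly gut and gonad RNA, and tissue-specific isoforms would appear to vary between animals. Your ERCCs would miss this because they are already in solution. Even opening is only half the requirement, however. Will the transcripts still be whole when they reach the column? Digesting the cuticle with detergent and proteinase K would hold the worm warm while its own nucleases may still be active. That risks cutting RNA without reducing the amount recovered, and your oligo(dT) libraries would then contain truncated molecules in proportions that vary between animals.

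Bead milling in guanidine addresses both problems, since it breaks up the whole body in a closed tube and denatures nucleases as the tissues open. I would use it with no warm step beforehand. Transfer each worm into 350 µL of RLT containing 1% β-mercaptoethanol, the ERCCs and one 5 mm RNase-free steel bead. Mill at once for two 2 minute runs at 20 to 30 Hz at room temperature. Centrifuge for 3 minutes at full speed, add one volume of 70% ethanol to the supernatant, and load it.

Settle the milling time on spare pools of about 30 worms, looking for no remaining carcasses and sharp ribosomal peaks.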